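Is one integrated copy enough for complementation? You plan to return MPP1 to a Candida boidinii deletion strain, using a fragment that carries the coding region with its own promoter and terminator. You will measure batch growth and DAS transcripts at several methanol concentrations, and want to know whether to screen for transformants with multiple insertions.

Choose transformants with one verified copy. Extra copies are called for when GAP drives the only MPP1 gene: one such copy makes too little activator for growth on methanol, and even three rescue growth only partly. Your fragment carries the native promoter, so one copy supports full growth and preserves the response to methanol concentration. A second would actually lower target transcripts and slow growth a little. Skip the multicopy screen, and run the planned assays on single-copy clones with the usual wild-type and deletion controls.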